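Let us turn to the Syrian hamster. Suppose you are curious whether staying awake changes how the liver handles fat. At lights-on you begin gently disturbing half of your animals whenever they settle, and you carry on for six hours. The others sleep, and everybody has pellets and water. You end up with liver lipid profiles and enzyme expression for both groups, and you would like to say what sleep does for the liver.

Before you say it, remember that the liver responds strongly to feeding and fasting. Offering equal food guarantees neither equal eating nor equal energy balance. A mouse treated this way can finish about 5% lighter, and its intake may stay put or more than double. The evidence is thin, laboratories differ, and hamsters may behave differently again. You have to check.

So your first instrument is a balance. Weigh each animal at collection time on two ordinary days, average those values, and see how far it departs from that average after treatment. Measure food eaten too, accounting for crumbs, hoards and cheek pouches.

Suppose the wakeful animals eat more. Then match the rations, or take food away from both groups. Keep weighing, though, because a bigger meal may still fail to cover their needs.

Now suppose they lose weight. Will pair-feeding rescue you? It will not, since a ration that sustains a sleeper can leave a waking animal short. You need a third group, left in peace without food for those six hours. Pilot that fast, adjust it to give the same weight loss, and record sleep in case hunger prevents it. Keep everyone in home cages with water, and collect at the same circadian time before any refeeding.

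You can also estimate the missing food. From hourly baseline records, fit intake = a + b × minutes awake, and add up predicted minus actual intake over the session. Consider supplying palatable food to another deprived group, confirming that it prevents the loss, and giving sleeping controls the same diet. Supplementation and weight matching make sense, but both still need validating.

Finally, compare your deprived animals directly with fed and fasted sleepers. Whatever fasting reproduces may be metabolic. Whatever differs from both and survives supplementation is your strongest sleep candidate. Measure corticosterone as well, because you have not removed handling stress.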